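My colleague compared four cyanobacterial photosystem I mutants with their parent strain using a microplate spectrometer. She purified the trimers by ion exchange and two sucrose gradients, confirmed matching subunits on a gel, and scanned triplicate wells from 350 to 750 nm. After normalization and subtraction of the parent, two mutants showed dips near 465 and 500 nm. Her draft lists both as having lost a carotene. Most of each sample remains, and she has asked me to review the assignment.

The assignment needs one more experiment: repurify all five samples and see whether the dips survive. Loose carotenoid can accompany photosystem I through two gradients in amounts that differ among strains. Any mutant carrying less than the parent will appear to have lost pigment at 350–520 nm, in a plate reader just as in a cuvette. One carotene per monomer amounts to roughly 2% of the red maximum.

Triplicate wells share the same carryover, and the gel reports only protein. Even new preparations could repeat a strain's bias, while HPLC would count loose and integral pigment together.

I recommend the following steps.

1. Scan an aliquot of each sample against its matched blank, at an absorbance near 0.8 at 680 nm, keeping well volumes equal.
2. Dilute the rest twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Stronger detergent could remove integral pigments.
3. Spin all five in parallel through fresh 10–30% sucrose gradients in that buffer, at 240,000 × g for 12 hours in a swinging-bucket rotor.
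4. Recover the trimers and scan them as before.
5. Divide each baseline-corrected spectrum by its 550–750 nm area and multiply by its chlorophyll count per monomer.
6. For each mutant, overlay the mutant-minus-parent curves from before and after the spin.

Dips that disappear while the red difference holds steady came from loose pigment. Dips that merely weaken need another gradient to see whether they level off. A changing red difference suggests damage or free chlorophyll. Only stable features larger than the variation among parent preparations belong in the draft, and these need confirmation by pigment analysis of the repurified trimers or by a structure.

Experience with this check is limited, so she should let the overlays decide how many gradients are enough.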